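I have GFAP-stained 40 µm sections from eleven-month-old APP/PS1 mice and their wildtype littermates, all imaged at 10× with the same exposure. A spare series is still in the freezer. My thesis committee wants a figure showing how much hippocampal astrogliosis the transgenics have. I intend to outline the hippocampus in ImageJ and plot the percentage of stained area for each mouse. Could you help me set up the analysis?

The staining in a plaque-bearing hippocampus reflects two processes. Astrocytes beside plaques form GFAP-rich clusters, while those farther away may lose GFAP. Your percentage combines both, so it can fall below wildtype despite obvious focal astrogliosis. Measure clustered coverage as well, and report both values by subregion, since they can move in opposite directions.

1. Choose seven or eight matched sections per mouse. Outline the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare.
2. Apply one fixed threshold to spatially calibrated 8-bit images. Record the area of each outline and the positive area inside it.
3. Run Analyze Particles on that same mask with size 1400–Infinity µm², unrestricted circularity, and Show set to Masks. Skip watershed, which splits clusters, and hole filling, which inflates them.
4. Treat the cutoff as provisional until pilot images show that it drops most lone astrocytes and keeps visible clusters. Lock it before comparing genotypes, then measure the retained area in every outline.
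5. For each mouse and region, calculate total coverage as 100 × Σ positive area / Σ region area, and clustered coverage as 100 × Σ retained area / Σ region area, summing over sections.
6. Compare genotypes on both, accounting for litter and multiple comparisons.
7. Overlay the masks on the images. Some touching normal cells will pass, but large surviving wildtype networks mean the settings need revisiting. Confirm that nearby settings give the same conclusion.

Raised clustered coverage with flat or reduced total coverage suggests focal astrogliosis. Co-stain your spare series for GFAP and amyloid before calling the clusters plaque-associated.

Evidence for a reduced total is thin, and results differ between labs, with most reporting an increase. Plot the two measures side by side to learn which pattern your mice show.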